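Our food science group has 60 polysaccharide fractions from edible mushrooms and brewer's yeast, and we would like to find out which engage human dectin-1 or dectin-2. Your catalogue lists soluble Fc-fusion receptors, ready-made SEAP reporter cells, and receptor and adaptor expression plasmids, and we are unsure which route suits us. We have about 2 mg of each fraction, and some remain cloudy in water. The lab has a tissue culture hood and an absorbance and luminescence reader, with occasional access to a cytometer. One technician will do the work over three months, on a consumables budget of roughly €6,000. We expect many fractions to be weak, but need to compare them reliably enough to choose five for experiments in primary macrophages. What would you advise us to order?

I'd order the SEAP reporter cells, which measure activation, tolerate cloudy fractions and suit your reader. Get a quote against your budget for:

1. Human dectin-1 and dectin-2 reporters, plus matching parental cells to reveal receptor-independent responses.
2. SEAP detection reagent and selection antibiotics.
3. Depleted zymosan and furfurman, as the respective positive controls.

Fc fusions show only binding, so are better for follow-up, while building lines from plasmids could consume your three months.

Freeze stocks early, then screen at 1, 10 and 100 µg/mL in duplicate, using about 0.15 mg per fraction across three lines. Resuspend cloudy samples without filtering, and assay transferred supernatant to avoid turbidity. Rank the best dozen with full curves on three days, and check finalists for endotoxin before the macrophage work.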